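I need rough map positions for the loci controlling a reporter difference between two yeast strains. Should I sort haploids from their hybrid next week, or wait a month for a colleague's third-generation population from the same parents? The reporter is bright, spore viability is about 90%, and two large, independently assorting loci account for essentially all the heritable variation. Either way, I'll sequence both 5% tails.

The choice turns on how much gets inherited in one piece. First-generation progeny carry long parental tracts, and a tract containing both positive and negative alleles can look neutral. For polygenic traits, later unselected generations can therefore reveal more loci, probably by separating those alleles. Reports are mixed, so that benefit needs checking in such crosses.

For it to matter, though, there must be appreciable opposing effects close together. Your variation comes from two large loci that already segregate independently. Neither can hide the other through linkage, and each should produce a strong frequency difference between pools. The later population might narrow the peaks, but you only need rough positions.

Use the hybrid's haploids next week. Sort about 100,000 from each tail and sequence them with your usual controls.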